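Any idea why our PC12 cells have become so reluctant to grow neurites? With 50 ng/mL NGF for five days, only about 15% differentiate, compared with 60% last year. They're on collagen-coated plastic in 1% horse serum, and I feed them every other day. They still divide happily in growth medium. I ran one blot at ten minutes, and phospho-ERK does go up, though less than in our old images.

Most likely the culture has drifted, since passaging PC12 cells selects for fast growers that respond poorly to NGF. Weak NGF is a close second.

1. To address drift, thaw your earliest vial, allow two or three passages for recovery, and use it for only about ten more.
2. NGF loses activity with repeated thawing and dilute storage. Make single-use aliquots of a fresh lot with 0.1% BSA, store at -80°C, and add it just before feeding.
3. A changed collagen or serum lot can reduce outgrowth. If cells clump or lift, try fresh collagen IV or poly-D-lysine plus laminin, and compare serum lots.

The quickest test is to compare current and early cells with old and fresh NGF, all at 50 ng/mL. Plate sparsely, around 10,000 cells per cm², and score neurites longer than two cell diameters on days three and five. Rescue by early cells indicates drift, rescue by fresh NGF implicates your stock, and failure everywhere points to coating or serum.

Your blot doesn't clear either main suspect, because differentiation depends on sustained ERK activity, and intensities aren't comparable with old images. Compare the cultures on one membrane at 10, 60 and 180 minutes.

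Test for mycoplasma as well, since infected cells can divide happily. If you have no good early vial, buy fresh cells and bank plenty straight away.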